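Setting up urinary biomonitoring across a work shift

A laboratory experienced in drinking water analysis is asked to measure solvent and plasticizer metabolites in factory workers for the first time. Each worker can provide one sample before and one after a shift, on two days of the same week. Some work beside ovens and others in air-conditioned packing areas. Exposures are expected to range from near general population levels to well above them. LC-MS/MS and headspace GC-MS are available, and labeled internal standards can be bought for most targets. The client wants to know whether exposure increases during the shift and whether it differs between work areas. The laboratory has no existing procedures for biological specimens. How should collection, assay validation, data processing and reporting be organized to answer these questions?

Use each worker as their own control, and correct for urine dilution where the analyte follows it, because sweating beside ovens can mimic increased exposure.

1. Arrange ethics review, consent, coded labels, biosafety training and hepatitis B vaccination.
2. Sample early and late in the week, recording times, tasks, smoking and recent meals. Use prescreened polypropylene cups and field blanks. Immediately fill sealed glass vials for volatiles and refrigerate them. Freeze other aliquots at -80 °C.
3. Measure specific gravity and creatinine. Flag samples outside 1.010 to 1.030 or 0.3 to 3 g/L.
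4. For phthalate metabolites, add labeled standards, deconjugate with esterase-free glucuronidase, and use SPE and LC-MS/MS. Favor oxidized metabolites where available, since they resist contamination.
5. Validate quantification limits, hydrolysis, stability, carryover, dilution integrity and matrix effects in at least six urines, including very dilute ones. Aim for bias and precision within 15%, and join G-EQUAS.
6. Randomize workers across batches, keeping their four samples together with blanks and low and high QCs.
7. Before adjusting, plot log raw concentration against log(specific gravity minus 1) within each time and area. A slope near one supports adjustment. Volatile solvents and background contamination may stay flat, and adjusting them can create false shift or area effects. Analyze such solvents unadjusted.
8. Model log concentrations, adjusted for specific gravity where appropriate, against time, area, their interaction and day, with worker as a random effect. Treat nondetects as censored, adjusting each limit as you would that sample's result, and check against creatinine correction.
9. Report raw and any adjusted concentrations, detection frequencies and post/pre ratios with confidence intervals, alongside occupational guidance values. Slowly excreted metabolites may peak after the shift.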